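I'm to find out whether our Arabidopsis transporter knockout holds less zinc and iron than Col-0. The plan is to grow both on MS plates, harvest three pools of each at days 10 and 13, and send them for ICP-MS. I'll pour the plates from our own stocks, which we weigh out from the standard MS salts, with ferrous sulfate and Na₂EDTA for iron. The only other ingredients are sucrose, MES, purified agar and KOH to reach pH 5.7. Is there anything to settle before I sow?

The medium deserves a moment's thought, since growing two genotypes on the same plates doesn't guarantee that an ingredient affects them equally. Citrate is the one I have in mind. It lowers iron in 10-day Arabidopsis seedlings, and it can expose a mutant's zinc deficit that isn't otherwise clear at that age. It becomes a concern when a bought premix contains it, perhaps as ferric citrate, or when the supplier won't say what is in the powder.

But I know everything that goes into these plates. Standard MS salts include no citrate, our iron is supplied with EDTA, and the buffer is MES. That settles it, and the design needs nothing added.

So I'll pour one batch and grow the two genotypes side by side. Each pool needs about 200 seedlings at day 10 or 100 at day 13. I'll rinse them four times in distilled water, dry them for three days at 75°C, weigh them and submit them. Then I'll compare knockout with Col-0 at each age, keeping totals separate from concentrations. I can start sterilising seed today.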